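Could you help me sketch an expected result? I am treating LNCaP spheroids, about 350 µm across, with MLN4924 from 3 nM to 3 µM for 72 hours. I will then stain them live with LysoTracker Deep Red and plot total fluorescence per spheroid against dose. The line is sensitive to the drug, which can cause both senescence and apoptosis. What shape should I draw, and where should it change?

Draw a falling sigmoid, with its midpoint tentatively in the high tens of nanomolar. Deep Red labels the living outer layers, so its total follows viable tissue, much as ATP does. Senescence might suggest a peak, but arrest brightens spheroids only slightly while leaving them smaller than controls, so the total drops. Expect the midpoint at a dose two to four times lower than those for caspase activation or disintegration. The evidence covers few lines and short treatments, so measure ATP in the same wells and check that the EC50 values agree within about twofold.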